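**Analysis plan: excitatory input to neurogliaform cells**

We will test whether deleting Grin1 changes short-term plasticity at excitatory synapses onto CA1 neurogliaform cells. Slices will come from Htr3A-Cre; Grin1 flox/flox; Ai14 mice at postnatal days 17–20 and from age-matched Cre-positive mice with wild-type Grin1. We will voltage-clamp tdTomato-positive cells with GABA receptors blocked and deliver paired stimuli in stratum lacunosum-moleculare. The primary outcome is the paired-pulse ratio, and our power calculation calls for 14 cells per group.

Pooling all red cells could halve the apparent effect. Only about a quarter should lack synaptic NMDA current, while half will keep NMDA/AMPA ratios above 1. Waiting is unlikely to help, and the near-complete loss with Nkx2.1-Cre does not transfer.

For every cell, we will divide the pharmacologically isolated NMDA peak (+50 mV) by the AMPA peak (−70 mV), keeping the stimulus fixed. Cells below the control minimum will count as affected, and the rest will serve as within-slice controls. We will budget 28 mutant recordings and check these provisional fractions in a pilot.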